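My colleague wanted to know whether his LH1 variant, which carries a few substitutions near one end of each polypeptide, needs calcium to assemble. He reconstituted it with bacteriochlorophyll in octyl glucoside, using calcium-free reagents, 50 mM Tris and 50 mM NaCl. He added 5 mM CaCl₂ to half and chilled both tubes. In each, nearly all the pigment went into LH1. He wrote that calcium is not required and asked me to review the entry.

A simple comparison in salted buffer is customary, and its weakness is that it can make calcium seem essential. That happens when a fragile construct's calcium-free assembly disappears at an ionic strength around 0.06 M, and it calls for retesting near 0.02 M. Here, however, the calcium-free tube assembled almost completely, so salt has concealed no missing complex. His buffer was adequate for this question, and a low-salt repeat is unnecessary. He should keep his conclusion and report both ratios of LH1 to free pigment with the buffer composition.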